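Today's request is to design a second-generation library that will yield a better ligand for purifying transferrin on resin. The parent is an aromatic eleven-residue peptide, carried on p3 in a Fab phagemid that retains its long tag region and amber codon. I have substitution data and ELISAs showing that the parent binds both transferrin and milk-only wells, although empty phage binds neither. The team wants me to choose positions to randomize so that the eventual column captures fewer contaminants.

First I must retest the unchanged parent on a three-alanine spacer, with the tags and amber codon removed. Its background could come from pairing this peptide with the long linker, which empty phage cannot reveal. Otherwise I might mutate away useful aromatics to cure a problem the resin would never have. I'll compare both formats and both empty vectors in virion-matched dilutions on transferrin and milk, since support for this fix is limited. If only the background falls, I'll build the library in the short vector, randomizing tolerant positions. If it persists, I'll examine plastic and blocker binding first.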